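When unlike candidates are tested at one setting, the advantage goes to whichever works best near that setting. We ask users to keep two examples in mind.

An antibody pre-incubated on ice blocks the human cell-death protein BAK, yet can appear useless against mouse BAK. It binds the mouse protein more slowly, possibly because a loop must first move aside. Pre-incubation at assay temperature reveals the inhibition that the cold protocol misses.

The DNA repair enzyme APE1 seems unable to cut a site that has lost its base and gained a peptide, although it cuts the plain site easily. That verdict depends on the usual buffer. In mildly acidic, low-magnesium buffer, the peptide-bearing site is gradually cut. Nobody yet knows why.

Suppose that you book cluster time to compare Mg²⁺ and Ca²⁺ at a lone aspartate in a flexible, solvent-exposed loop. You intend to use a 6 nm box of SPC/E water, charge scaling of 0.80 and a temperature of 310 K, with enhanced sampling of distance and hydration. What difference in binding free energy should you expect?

Your two ions will share a scaling factor, just as the proteins share an ice bucket and the DNA sites a buffer. Those cases only warn that one may be underrated. The direction comes from what is known of carboxylates: 0.80 represents Mg²⁺ adequately but can underbind Ca²⁺, probably because calcium gives up less charge to neighbouring oxygens. Expect magnesium to lead by about 3 kJ/mol even if your site has no real preference. Longer runs won't remove this.

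You can't simply adopt whichever setting gives the strongest binding, because a model can overbind too. We recommend a separate acetate calibration for each ion, beginning at 0.80 for magnesium and 0.85 for calcium. Apply each factor to the binding partner, neutralise the box, and compare standard binding free energies with experiment. Carry the fitted values into the loop, report acetate's selectivity alongside, and treat departures of only 1–2 kJ/mol from it as unresolved.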